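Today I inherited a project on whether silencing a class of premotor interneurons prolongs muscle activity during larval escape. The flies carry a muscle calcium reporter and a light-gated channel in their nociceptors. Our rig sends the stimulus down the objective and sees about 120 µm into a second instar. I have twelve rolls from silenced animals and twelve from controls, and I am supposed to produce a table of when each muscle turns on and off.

The off times are the difficulty. At this depth, each movie shows muscles either entering the C-bend or emerging from it. Since larvae roll toward their nociceptive input, and we stimulate from the viewing side, I should expect about 80% to show entry. That leaves perhaps two movies per group with any relaxation. I cannot use the moment a muscle disappears as its off time, because muscles merge visually in the bend and may still be active.

So my main decision is the trigger. Twelve relaxing views would take around seventy rolls per group with this stock. Driving the downstream Goro command neurons can give both views, so I will ask about that cross for both groups. The existing movies should serve for onsets.

New recordings will run at about 60 frames per second to resolve a turn of roughly 1.6 seconds. Before discarding anything, I will tabulate rotation direction and visible phase independently, because an even split in one says nothing about the other. That also checks my 80% guess, which is weakly supported and might not survive the silencing. I will not carry it over to Goro.

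A muscle will count as active only if it shortens as well as brightens. I will follow a few recognizable ones to verify that ΔF/F climbs toward the bend. Times will become (t − t0)/T, with t0 at the centering of a middle segment's ventral midline and T the interval to its next centering. The views stay separate, with onsets drawn solely from contracting movies and off times from relaxing ones.

In controls, I should see homologous muscles recruited nearly simultaneously along the body, ventral to dorsal on one side and the reverse on the other, mirrored between roll directions. Any muscle that stays dark goes into the table as "undetected in this phase."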